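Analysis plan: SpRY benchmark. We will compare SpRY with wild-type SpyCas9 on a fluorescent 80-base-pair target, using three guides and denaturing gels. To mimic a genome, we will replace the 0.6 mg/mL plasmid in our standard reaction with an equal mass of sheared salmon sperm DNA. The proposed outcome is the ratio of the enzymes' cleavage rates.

That ratio would be unusable, as this salmon DNA dose leaves no detectable SpRY product. Wild-type can also plateau near 20% at a plasmid-like rate. We will therefore first compare salmon DNA, equal-mass plasmid and no competitor over two hours. Mismatched or flat curves will prompt separate titrations at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, which should free enzyme if extra binding sites are responsible. Fits will report unconstrained amplitudes, as fractions of total target, alongside rates. We will benchmark only at a dose where both enzymes cut measurably.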